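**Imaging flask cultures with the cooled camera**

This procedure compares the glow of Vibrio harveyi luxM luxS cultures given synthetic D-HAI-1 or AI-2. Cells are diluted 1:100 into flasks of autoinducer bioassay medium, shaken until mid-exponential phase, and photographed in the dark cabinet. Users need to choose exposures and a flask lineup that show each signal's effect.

Using one exposure assumes comparable brightness, but HAI-1 flasks may be a thousand times dimmer than AI-2 flasks.

1. List the signals present at imaging. Young cultures have little CAI-1, and unoccupied receptors keep light repressed.
2. Image HAI-1 flasks separately with longer exposures, so their faint glow is measurable.
3. Include 0.1 µM AI-2 with and without 0.1 µM HAI-1, because a rough doubling reveals activity.
4. Interpret overnight images separately, because accumulated CAI-1 may assist HAI-1.
5. Check the ratio with trial exposures, since laboratories' results disagree.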